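Galectin-8 spots, which mark torn compartments in macrophages, vanish when the cells receive the calcium binder BAPTA-AM. I read that the tears remain, and the marker simply fails to arrive. I would have called that protection.

My other reading concerned removing the gene activators CBP and p300. Cells can then make more of an introduced protein, possibly disguising its weaker grip on chromosomes. In each, the manipulation gets into the measurement by a side door.

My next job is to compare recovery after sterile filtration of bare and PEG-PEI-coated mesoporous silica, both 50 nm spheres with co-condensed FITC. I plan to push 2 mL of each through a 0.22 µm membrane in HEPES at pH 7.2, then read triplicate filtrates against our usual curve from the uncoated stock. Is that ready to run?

I am assuming that my manipulation leaves the marker alone. If it doesn't, a change in reporting will pass for a change in amount. The polymer is my drug, and emission is my equivalent of marker arrival or protein supply, though the chemistry is unrelated. Even perfect recovery of coated spheres could read as about 5%, and I would blame the filter.

So the plan needs revising. This coating can dim the particles 5- to 20-fold, possibly by holding protons near the dye, although I'd have guessed brightening from the charge. I'll compare stock brightness at equal silica concentration. Then I'll make standards from each unfiltered suspension, rock them and the filtrates overnight in 1 M NaOH, and read each set at 490/520 nm.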